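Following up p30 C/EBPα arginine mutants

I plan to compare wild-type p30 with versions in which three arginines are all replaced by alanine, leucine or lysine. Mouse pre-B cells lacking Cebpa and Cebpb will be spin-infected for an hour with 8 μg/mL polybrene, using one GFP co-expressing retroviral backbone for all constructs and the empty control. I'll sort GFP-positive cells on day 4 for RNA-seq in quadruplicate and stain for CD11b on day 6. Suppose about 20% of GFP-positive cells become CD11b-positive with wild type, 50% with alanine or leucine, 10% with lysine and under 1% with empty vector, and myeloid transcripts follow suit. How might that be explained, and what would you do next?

Alanine and leucine differ in size but both remove positive charge and enhance conversion, whereas lysine keeps the charge, prevents arginine methylation and reduces conversion. Could transgene dose produce this? With one backbone and many independent integrations per GFP-positive pool, vector expression should be similar and is unlikely to sort by side-chain chemistry. Any change in protein stability would itself be a consequence of the mutations.

The likeliest explanation is that positive charge at these sites restrains p30's myeloid activity, and that arginine modification may relieve this by changing partner binding. Next, I would map methylation by mass spectrometry, compare the variants' binding partners by immunoprecipitation with input blots, and test single substitutions.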